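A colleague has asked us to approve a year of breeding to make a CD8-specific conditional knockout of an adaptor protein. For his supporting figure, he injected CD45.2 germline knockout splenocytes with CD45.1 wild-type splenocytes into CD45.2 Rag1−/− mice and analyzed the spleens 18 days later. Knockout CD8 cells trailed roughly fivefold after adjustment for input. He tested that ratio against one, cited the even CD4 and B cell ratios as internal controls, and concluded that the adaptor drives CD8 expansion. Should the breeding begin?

Two wild-type donors can produce this very pattern in CD45.2 Rag1−/− mice, with CD45.1 CD8 cells prevailing by a factor of two to ten and the other lineages staying even. His test against one therefore uses an unsupported expectation, and his internal controls are blind to the problem. Adding recipients would only measure the same confounded quantity more precisely.

The breeding should wait for the following work.

1. He should repeat the transfer, including in each experiment an arm whose CD45.2 cells come from wild-type littermates. Both arms need the same CD45.1 competitor pool, hosts, sex, dose and collection day. The decision rests mainly on this arm.
2. He should choose animal numbers from the variability of his own controls. Evidence on the bias is thin and its size is unstable, so he cannot simply divide the old result by an assumed factor.
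3. For each mouse, he should divide each lineage's final CD45.2/CD45.1 ratio by that lineage's starting ratio and take log2 to obtain L.
4. He should subtract the littermate arm's average L from the knockout arm's average L and give a confidence interval, blocking on experiment. The subtraction assumes that gene and marker act multiplicatively. A fivefold shortfall corresponds to about −2.3. Controls near that value would leave no evident gene effect, whereas controls near zero would leave a large one.
5. He should verify that any remaining deficit tracks genotype. He can exchange the markers or, more quickly, put CD45.2 knockout and littermate cells into separate hosts, accepting that this may overlook a defect confined to competition.
6. He should add total cell counts and assays of division and death before using the word "expansion," since proportions can move without any net growth.

A confirmed deficit beyond the littermate baseline would support making the conditional line. Until then, his legend should state that the CD8 skew is confounded with congenic background and that no effect was detected in CD4 or B cells.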